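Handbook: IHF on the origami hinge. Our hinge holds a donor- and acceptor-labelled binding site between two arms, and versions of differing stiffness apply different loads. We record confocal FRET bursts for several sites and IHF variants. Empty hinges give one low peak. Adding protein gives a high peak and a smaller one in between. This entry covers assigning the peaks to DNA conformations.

1. First measure the same labelled site with IHF but no hinge, matching buffer, concentrations and burst selection. Some middle density needs both protein and origami, so empty hinges cannot expose it.
2. Compare loads (including zero), sites and variants, because carrier background persists throughout.
3. If the density persists but is missing without the hinge, fit it as a fixed-area Gaussian and exclude it from state populations. A floating area can steal real signal.
4. If it appears without the hinge or shows systematic trends, investigate instead, because it could be real.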